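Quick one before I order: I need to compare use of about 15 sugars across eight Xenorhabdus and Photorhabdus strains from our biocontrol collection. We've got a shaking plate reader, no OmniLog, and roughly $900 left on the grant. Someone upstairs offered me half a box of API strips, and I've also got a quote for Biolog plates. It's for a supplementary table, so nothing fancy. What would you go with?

I'd buy the sugars and run growth curves in ordinary 96-well plates. You get exactly the 15 you want, with replicates, and it should fit your budget, especially if you can borrow the less common sugars.

Use M9 salts with the usual magnesium and calcium, plus about 0.02 to 0.05% yeast extract, since these genera often grow poorly in plain minimal medium. Photorhabdus may be unable to use the ammonium in M9, so add 0.05% Casamino Acids if it needs more organic nitrogen. Add filter-sterilized sugars at 0.2 to 0.4%. Wash overnight cultures twice and start at an OD600 of about 0.05 in 150 to 200 µL. Shake at 28°C for 48 to 72 hours, with water in the outer wells to limit evaporation. Include cell-free blanks and a no-sugar control for every strain, and score growth above that control in three independent cultures. That comes to about eight plates, so to save time, keep them in a shaking incubator and read them twice daily.

Run a pilot first with all eight strains, with and without glucose, at two or three yeast extract levels, and take the lowest that gives a clear difference. Streak on NBTA and pick primary form colonies consistently, since the variants can differ. Look at the wells before trusting the numbers, too, because clumping and pigment can distort OD.

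Biolog is better if you want a broad screen, and your reader can handle it at 590 nm. However, triplicates on PM1 alone take 24 plates plus fluid and dye, and some of your sugars may be on PM2A. The standard IF-0a fluid can also inhibit Photorhabdus, so plan on ammonium-free M9 salts with 0.05% Casamino Acids instead, checking both genera in both fluids with that supplement first.

The API strips are worth taking if they're in-date 50 CH strips and you have the matching medium, as they probably cover your list. They report acid production, which can be weak in these genera, so label the table accordingly. The 20E covers too few sugars. If growth in your pilot stays poor, acid production in peptone water with 1% sugar and bromothymol blue is a cheap fallback.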